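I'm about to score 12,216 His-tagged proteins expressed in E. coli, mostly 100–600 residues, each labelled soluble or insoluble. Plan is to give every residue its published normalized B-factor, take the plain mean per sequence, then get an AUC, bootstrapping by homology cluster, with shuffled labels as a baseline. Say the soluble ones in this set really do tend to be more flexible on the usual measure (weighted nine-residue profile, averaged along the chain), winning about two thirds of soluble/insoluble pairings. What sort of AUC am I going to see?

You should see an AUC of about 0.67, with the shuffled baseline at 0.50.

AUC is the probability that a randomly chosen soluble protein outscores a randomly chosen insoluble one, so winning two thirds of pairings means the windowed measure has an AUC of about 0.67. Your plain mean will match that if it ranks the proteins in nearly the same order.

Dropping the window might seem to discard information about neighbours, but averaging along the chain already discards it. Every interior residue passes through all nine window positions and collects the same total weight, whatever sits beside it. The mean of the smoothed profile is therefore the plain mean, apart from a possible constant scale factor and reduced weight on about eight residues at each end. For chains of 100–600 residues, that end effect is small relative to the spread between proteins. A shared His tag counts slightly more in the plain mean, but adds only a small, length-dependent shift. Some near ties will swap order, which should move the AUC by roughly 0.01 or less.

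With 12,216 proteins and reasonably balanced classes, the 95% interval should be roughly ±0.01, perhaps widening to ±0.02 with the homology-cluster bootstrap. That puts you clearly above chance, with essentially the same modest discrimination as the nine-residue profile.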